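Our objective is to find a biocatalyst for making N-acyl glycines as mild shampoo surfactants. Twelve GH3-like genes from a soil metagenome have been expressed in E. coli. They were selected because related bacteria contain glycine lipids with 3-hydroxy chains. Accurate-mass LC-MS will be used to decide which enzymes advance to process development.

We will screen crude lysates first, as working enzymes may yield nothing detectable inside E. coli. Each lysate will receive ATP, Mg²⁺, glycine and free fatty acid sonicated with Triton X-100. Palmitate and 3-hydroxypalmitate will be tested separately, because relying on the naturally occurring hydroxy chain could leave a good catalyst barely visible. Candidates will advance if their product is missing from empty-vector lysate and depends on ATP, magnesium and added acid. This approach is extrapolated from one ornithine enzyme, so we will try additional chain lengths before dropping any candidate.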